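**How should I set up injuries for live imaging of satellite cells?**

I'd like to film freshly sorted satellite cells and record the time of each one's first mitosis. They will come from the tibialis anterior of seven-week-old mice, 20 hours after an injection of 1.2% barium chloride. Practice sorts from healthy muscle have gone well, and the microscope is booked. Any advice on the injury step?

The amount you inject changes how many satellite cells live and how soon they divide. Go with 10 µL per muscle, and plan on losing roughly half even then. The familiar 50 µL gives broad damage, but it kills many more and would make mitosis look late in your films. Its good record in regeneration work reflects later recovery, which comes too late for you. Since 10 µL isn't a proven optimum, first check your 20-hour yield against healthy muscle, and publish those counts beside your division times.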